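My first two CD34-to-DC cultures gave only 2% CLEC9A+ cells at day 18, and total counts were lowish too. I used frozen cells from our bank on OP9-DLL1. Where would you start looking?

I'd start with the feeders and the cytokine mix. Two percent is low for this system, and low total counts suggest poor progenitor growth as well as poor differentiation.

Overgrown or high-passage OP9 cells are my first suspect. Thaw an early vial, grow it in fresh alpha-MEM with 20% FBS, split before 80% confluence, and check DLL1 by staining. Strong Notch signalling also limits expansion, so if you use pure OP9-DLL1, try one part to three parts plain OP9.

Next, check the cytokines, since FLT3L alone can give thin cultures. I'd use fresh aliquots of FLT3L at 100 ng/mL with SCF and GM-CSF at 20 ng/mL each, in alpha-MEM with 10% FBS. Seed about 3,000 CD34+ cells per round-bottom 96-well onto 5,000 feeders plated the day before, and gently replace half the medium and cytokines weekly.

The banked cells come third. Adult cells yield much less than cord blood, and a poor thaw makes that worse. Count live CD34+ cells after thawing, aiming for over 80% viability and 90% purity. If cord or mobilised cells are limiting, expand for five to seven days in serum-free medium with FLT3L and SCF at 100 ng/mL and TPO at 50 ng/mL. Cells from non-mobilised adult blood can fail to expand that way and grow poorly on OP9 stroma alone. If that's your source, try plating them directly on irradiated human bone marrow mesenchymal stromal cells mixed 3:1 with irradiated OP9-DLL1. Not every lab needs this, so test it beside your usual feeders.

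Before repeating anything, regate your existing files on live human CD45+ singlets, because feeders can dilute the percentage. Plenty of CD14-negative, CD141-bright cells without CLEC9A would make me check the antibody on fresh PBMCs. At harvest, pipette firmly and filter, as DCs cling to the stroma.

To separate the causes in one plate, run your banked cells beside a proven cord blood lot, each on current and freshly thawed feeders, and count cDC1s per input cell at days 14 and 21. Rescue by fresh feeders implicates the stroma, while growth of only the cord cells implicates your vials or their source. If everything fails, change the serum lot and cytokines, then borrow feeders and medium from a lab where the culture works.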